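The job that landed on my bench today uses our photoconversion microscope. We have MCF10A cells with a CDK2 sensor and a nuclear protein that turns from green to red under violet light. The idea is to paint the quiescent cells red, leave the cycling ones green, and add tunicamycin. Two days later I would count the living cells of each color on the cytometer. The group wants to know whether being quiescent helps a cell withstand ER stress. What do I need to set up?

A mark made before dosing records only the starting state, and in these cells stress quickly drives between a fifth and most of the cyclers into quiescence. My green population would contain many resting cells, so matching survival in red and green couldn't exclude protection.

I need movies, then, with DHB-mVenus and a spectrally separate H2B marker. I'll measure the reporter's cytoplasmic/nuclear ratio every 12 minutes, from 16–24 hours before tunicamycin until two days after. A cycling lineage converts if its daughters stay at or below 0.5 from 3 hours after anaphase, or if it drops under 0.6 without mitosis. Already quiescent, converting and persistently cycling lineages each get a Kaplan–Meier curve, with a lineage ending when its last member dies.

I expect persistent cyclers to fare worst. Early deaths land in that class and may flatter the converters, so I'll also classify lineages alive at 16 hours and count only later deaths.

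I'm swapping the cytometer booking for three days of time-lapse, with wild-type and p21-knockout wells under both drug and vehicle as my cross-check.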